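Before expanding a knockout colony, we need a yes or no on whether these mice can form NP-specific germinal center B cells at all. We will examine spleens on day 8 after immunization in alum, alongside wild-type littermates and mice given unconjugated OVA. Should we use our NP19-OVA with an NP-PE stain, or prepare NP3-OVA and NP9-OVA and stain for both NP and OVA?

Nonspecific probe binding is the usual worry, but your mice given unconjugated OVA will define that background.

The other thing I notice is the very strong stimulus, which can bring a partly altered system to the same outcome as a normal one. NP19-OVA favors NP binders so heavily that a change in their competition with OVA binders can disappear, and that may well happen in your knockouts.

It cannot change your answer, however, because a mouse with a hidden shift in competition still forms NP-specific germinal center cells. Conditions that favor those cells suit your question. Use NP19-OVA, gate live B220+ Fas+ GL7+ cells, and look for NP-PE binding above background.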